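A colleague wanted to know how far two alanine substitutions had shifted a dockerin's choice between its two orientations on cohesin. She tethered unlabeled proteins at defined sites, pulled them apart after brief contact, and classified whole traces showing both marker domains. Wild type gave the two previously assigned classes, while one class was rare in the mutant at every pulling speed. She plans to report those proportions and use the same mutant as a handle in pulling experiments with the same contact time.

Her reading is sound. An apparent loss of one orientation is suspect when it comes from dye-labeled protein that will later be used without dye, since a label can destabilize that orientation and exaggerate a weak mutation. She measured unlabeled protein, in the form and conditions she will use, so there is no dye effect to separate out.

She should divide the count in each class by the total accepted traces, give binomial confidence intervals, and state the contact time. She can then use the handle as planned, describing the rare orientation as reduced.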